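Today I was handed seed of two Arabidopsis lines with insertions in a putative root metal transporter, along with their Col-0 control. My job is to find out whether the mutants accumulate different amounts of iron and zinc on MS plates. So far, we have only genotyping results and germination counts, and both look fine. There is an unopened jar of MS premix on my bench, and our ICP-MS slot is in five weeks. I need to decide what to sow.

The jar is tempting, but premixes can contain citrate, at 50 µM for instance, which standard MS does not. It can lower seedling iron and make genotypes diverge in zinc. Sowing Col-0 alongside won't correct for something the mutants respond to differently, and ICP-MS of the medium won't reveal it. I therefore need a baseline made from individual salts, with citrate added deliberately.

My final amounts will all be in mg per litre. The macronutrients are NH₄NO₃ 1650, KNO₃ 1900, MgSO₄·7H₂O 370, KH₂PO₄ 170 and separately dissolved CaCl₂·2H₂O 440. From 1000× stocks, I'll add H₃BO₃ 6.2, MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025 and CoCl₂·6H₂O 0.025. A 100× stock, stored dark, will supply FeSO₄·7H₂O 27.8 and Na₂EDTA·2H₂O 37.3.

After checking my other additives for citrate, I'll split each batch three ways. Adding 0, 0.5 or 1 mL of 100 mM citrate per litre gives 0, 50 or 100 µM. I'll bring each portion to pH 5.7 with KOH, add agar and autoclave. If we want to use the jar, I'll request its complete composition and run it alongside. Comparing with a paper means including that paper's product too.

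All three genotypes go on every medium. For each combination, I need at least three pools of about 200 seedlings at exactly day 10. I'll also sow for day 13, because a zinc gap may emerge later without citrate.

For each metal and medium, I'll divide each mutant's value by Col-0's, and then test the genotype-by-citrate interaction. Steady ratios would suggest citrate matters little here. If the premix disagrees with my baseline, I'll see whether matching its citrate reproduces its result.

My report will give the medium's source and citrate level, and will call any citrate-dependent difference conditional. The evidence behind this precaution is narrow, so I won't assume our lines respond, or claim anything about soil or where citrate acts.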